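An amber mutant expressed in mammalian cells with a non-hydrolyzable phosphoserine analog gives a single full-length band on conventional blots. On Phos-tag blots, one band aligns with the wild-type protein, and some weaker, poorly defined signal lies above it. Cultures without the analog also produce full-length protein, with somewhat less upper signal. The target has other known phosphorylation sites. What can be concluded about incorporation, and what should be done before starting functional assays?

Incorporation has not been demonstrated. Full-length protein without analog shows background readthrough, from natural amino acids or cellular phosphoserine, and the band aligned with wild type is probably mostly analog-free. The extra upper signal could be analog, but could equally reflect phosphorylation elsewhere or higher expression.

Before functional assays, I would do the following:

1. Immunoprecipitate wild type and the mutant grown with and without analog, then treat each with lambda phosphatase alongside a mock reaction. A resistant, analog-dependent shifted band is good evidence, provided the controls collapse completely.

2. Load equal amounts of target, wash the Phos-tag gel in 10 mM EDTA, since shifted species transfer poorly, and blot the whole resolving gel. The CH2 analog can run far above phosphoserine and turn diffuse on long runs, understating incorporation, so try 100 to 120 minutes at 25 mA on an 8% gel, even if serine and phosphoserine co-migrate. Include analog and phosphoserine standards made in E. coli if possible, because spacing varies and some sites barely shift.

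3. Confirm the residue by peptide MS/MS. The phosphonate is 78 Da heavier than serine and 2 Da lighter than phosphoserine.

4. If incorporation is low, titrate the analog upward and reduce competing phosphoserine by PSAT1 knockout or PSPH overexpression. Omitting the synthetase helps reveal whether background depends on it.

Expect some unmodified protein to remain. Proceed once a substantial, measured fraction is modified, with expression-matched wild-type, alanine and no-analog controls. With a small modified fraction, a negative result would mean little, and protein made in E. coli for in vitro assays would be the better route.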